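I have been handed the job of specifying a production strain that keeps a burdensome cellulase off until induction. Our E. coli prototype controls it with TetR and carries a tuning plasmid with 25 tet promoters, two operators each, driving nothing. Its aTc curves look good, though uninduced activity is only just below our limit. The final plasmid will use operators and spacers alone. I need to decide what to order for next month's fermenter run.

Most people would order 50 operators and carry over the induction recipe. That would probably put me over our leak limit. Operators freed from promoters sequester TetR more effectively, even when those promoters drove no gene. I should expect more cellulase before induction, a smaller fold increase and a lower aTc midpoint.

So I need fewer sites, but I cannot calculate how many. There is no established exchange rate, and the ranking rests on few conditions. I will order 10, 20, 30 and 50 operators, with varied 10–30 bp spacers, no sigma factor binding elements and a terminator downstream.

Keeping the backbone fixed, I will titrate these alongside the prototype and empty vector, reaching below our usual lowest dose. Then I will plot leak, midpoint and fold induction against operator count. The shortest array that responds at an acceptable dose while meeting the leak limit goes forward, and its own curve sets the fermenter dose. I will also digest the plasmid after passaging to confirm that the repeats survive.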